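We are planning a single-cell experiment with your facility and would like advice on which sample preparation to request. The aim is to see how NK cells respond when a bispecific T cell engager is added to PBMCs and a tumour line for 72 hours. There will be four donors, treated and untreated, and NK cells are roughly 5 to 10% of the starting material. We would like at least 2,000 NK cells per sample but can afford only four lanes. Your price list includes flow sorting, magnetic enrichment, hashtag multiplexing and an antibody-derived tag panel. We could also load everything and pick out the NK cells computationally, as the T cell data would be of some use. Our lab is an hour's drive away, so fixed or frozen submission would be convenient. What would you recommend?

I would recommend flow sorting plus hashtag multiplexing, using fresh cells. Loading everything would give only about 500 to 1,000 NK cells per sample at 10,000 cells each, and probably fewer in treated cultures, where T cells will have expanded.

Run one donor per lane, with treated and untreated samples hashtagged and pooled so that treatment is not confounded with lane. From each sample, sort live CD45+ singlets into NK cells (CD56+ with NKp46 or CD16) and T cells, then mix them about 60:40. Recovering 16,000 cells per lane should leave roughly 3,000 to 4,000 NK cells per sample after filtering, plus useful T cell data. Please confirm that target against the chip being used, and keep the sort files, since mixing erases the original proportions.

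Keep CD3-dim NK cells in the gate. NK cells can pick up CD3 from activated T cells they touch, so strict exclusion could discard responding cells from your treated samples. The engager can also mask or downregulate CD3 on T cells, so add CD5, but exclude only events as bright as T cells, since it may transfer too. Aim to sort 30,000 to 50,000 NK cells per sample, starting with about 3 to 5 million PBMCs per condition. A flow-only pilot at 72 hours will check the gates, the yield and whether transfer occurs with your engager, which is uncertain.

The antibody-derived tag panel is worth adding if the budget allows, because RNA distinguishes NK cells from cytotoxic T cells imperfectly and reports CD56 poorly. Use clones that do not compete with the sorting antibodies. Magnetic negative selection is a fallback if the sorter is unavailable, but standard kits leave tumour cells behind, remove your T cells and may take CD3-dim NK cells with them.

An hour's drive is fine. Harvest that morning, bring the cells on ice in medium, and stain on arrival, aiming for over 85% viability at loading. Freezing can selectively lose activated cells, so I would avoid it. If the donors must be run on different days, probe-based fixed RNA profiling is the better alternative, although it needs its own multiplexing and more sorted cells.

Finally, check T cell transcripts such as CD3D and CD5 to remove stray T cells and doublets, then analyse NK expression as pseudobulk paired by donor, since your replicates are the four donors.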